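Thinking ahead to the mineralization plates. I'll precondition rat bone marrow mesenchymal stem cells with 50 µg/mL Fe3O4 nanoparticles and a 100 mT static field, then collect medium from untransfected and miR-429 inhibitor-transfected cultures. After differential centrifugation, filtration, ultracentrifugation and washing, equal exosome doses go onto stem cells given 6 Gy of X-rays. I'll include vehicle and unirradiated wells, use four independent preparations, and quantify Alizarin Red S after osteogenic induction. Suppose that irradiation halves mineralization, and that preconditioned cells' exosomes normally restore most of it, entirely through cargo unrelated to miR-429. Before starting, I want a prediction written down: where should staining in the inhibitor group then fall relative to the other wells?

Setting unirradiated staining at 100 puts irradiated vehicle wells near 50 and wells given untransfected donors' exosomes at roughly 80 to 90. Since the rescuing cargo is unrelated to miR-429, inhibiting that microRNA in the donors should leave the rescue intact unless the procedure changes something else.

Transfection could stress the donors and weaken their exosomes, and untransfected cultures do not control for this. However, equal dosing largely corrects for reduced yield, and any incidental change in donor miR-429 is irrelevant under the supposition. Even with a linear dose response, potency would have to halve to bring staining from 90 to 70. That is more than a well-tolerated transfection is likely to do.

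Inhibitor could also reach the recipients inside exosomes or in co-pelleted transfection complexes. As a rough estimate, 10 mL at 50 nM contains 3 × 10¹⁴ molecules, so delivery of only 0.001% to a million recipients would supply about 3,000 each. That could neutralize a scarce microRNA, and washing cannot be assumed to prevent it. To change staining, though, the recipients' own miR-429 would have to exert substantial control over mineralization. It belongs to the mainly epithelial miR-200 family and is generally scarce in mesenchymal cells, whereas appreciable repression usually takes roughly hundreds of copies per cell. Irradiation might raise it, but a shift comparable to the 30 to 40 point rescue is the less likely outcome.

The prediction to record is that the inhibitor group will stain about as strongly as the untransfected exosome group, at roughly 80 to 90, clearly above irradiated vehicle and slightly below unirradiated wells. An unexpected drop would need a scrambled-inhibitor donor control and direct inhibitor treatment of irradiated recipients before it could be attributed to exosomal miR-429.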